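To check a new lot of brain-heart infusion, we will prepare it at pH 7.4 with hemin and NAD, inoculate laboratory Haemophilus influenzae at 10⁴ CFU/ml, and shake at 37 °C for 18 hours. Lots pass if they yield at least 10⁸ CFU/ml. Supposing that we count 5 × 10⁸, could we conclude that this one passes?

Comments: A long incubation without exchange lets byproducts depress a yield, much as lingering iodine probably thins films grafted onto graphite under slow flow. Acid probably does so here, since near-neutral broth gives about a quarter of the live cells obtained from pH 9.0.

That would matter if you wanted maximum yield. You are asking only whether a minimum is met, and cells lost to acid cannot turn a failure into a pass. Your supposed count would qualify the lot, so proceed as drafted.

1. Prepare the broth at pH 7.4.
2. Plate dilutions at 18 hours.
3. Accept the lot if it reaches 10⁸ CFU/ml.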